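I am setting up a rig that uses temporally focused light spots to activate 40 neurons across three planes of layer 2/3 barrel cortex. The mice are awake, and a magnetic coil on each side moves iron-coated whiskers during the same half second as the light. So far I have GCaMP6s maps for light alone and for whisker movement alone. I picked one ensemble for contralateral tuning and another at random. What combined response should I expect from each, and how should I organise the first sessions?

Build each forecast from the cell classes inside the ensemble. Whisker movement recruits inhibition whether a coil or a piezo causes it, yet neurons that it drives well still reach about the sum of their two responses. The deficit appears in untuned and ipsilateral-preferring neurons, so any single rule will misjudge part of your ensemble.

1. Classify the targets on separate mapping trials. Use the area under the ROC curve (AUC) between sides for preference. Use the AUC between stimulus and blank trials for responsiveness, rescaled as 2 × AUC − 1.

2. Count the classes. Contralateral-preferring cells are a small minority, and few also respond strongly to light, so even your selected ensemble may be mostly untuned.

3. Obtain each class's mean response to light, P, and to the coils, S.

4. Forecast the full P + S for well-driven contralateral cells and P + S − D for the others, provisionally setting D to 0.1 ΔF/F. Suppose P is 0.45. A driven class with S = 0.30 should reach 0.75, while a silent class should sink to 0.35. An ensemble with ten driven and thirty silent cells would average 0.45, hiding both effects.

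5. Run a pilot that shuffles light, coil, combined and blank trials. With C as the combined response, compute D = P + S − C per class and session. For planning, allow a standard deviation near 0.1 across target groups, and check power for a smaller D too.

6. Plot D against responsiveness, looking for values near zero at the top. Across sessions, plot C − P against the sensory response of responsive non-targets, expecting a downward trend. Those neighbours are also dampened by photostimulation, so they cannot serve as an untouched control.

The evidence for D's size is narrow, and your optics and power may alter it. It may also vary with P, so let your pilot values replace mine.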